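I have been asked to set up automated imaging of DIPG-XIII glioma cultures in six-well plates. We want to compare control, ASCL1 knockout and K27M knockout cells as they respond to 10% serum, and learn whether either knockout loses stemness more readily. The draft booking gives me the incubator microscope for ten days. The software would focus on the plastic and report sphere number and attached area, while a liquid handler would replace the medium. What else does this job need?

Above all, I need a longer booking. Ten days would give me pictures of three genotypes losing their spheres and attaching. DIPG-XIII controls go through two to three weeks of increased death and then grow floating spheres again, while these two knockouts do not. Frequent imaging cannot make up for stopping before that happens. I need five weeks, and one session a week will do.

I'll start from stocks that have never met serum, to be safe, because spheres selected in it come back within days. A million dissociated cells per T25 is 40,000 per square centimetre, so I can seed about 380,000 per well in high-glucose DMEM/F-12 with 10% fetal bovine serum. Each genotype also gets wells in stem medium. All three should make spheres there, and poor growth would alert me to a general defect.

The automation needs two changes. The liquid handler could suck away the floating cells, so I'll collect them from the spent medium and put them back. The microscope must also look above the plastic, or it may miss the spheres.

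At weeks four and five, I'll take ten random 4x fields per well. Spheres per well equals the mean count times well area divided by field area. An empty knockout well won't tell me whether its progenitors matured, died or just quit cycling, so I'll call the outcome sphere regrowth.

For RNA or protein, floating and attached cells go into different tubes, with the target checked in both. By around week ten, attached controls have hardly any ASCL1 and look like knockouts in expression. They still grow quickly back in stem medium, whereas knockouts recover late or never, so I'll save some for replating. A guide-resistant copy of each gene will test specificity, though rescue may be incomplete.

I'm changing the booking to five weekly sessions and leaving the plates in serum throughout.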